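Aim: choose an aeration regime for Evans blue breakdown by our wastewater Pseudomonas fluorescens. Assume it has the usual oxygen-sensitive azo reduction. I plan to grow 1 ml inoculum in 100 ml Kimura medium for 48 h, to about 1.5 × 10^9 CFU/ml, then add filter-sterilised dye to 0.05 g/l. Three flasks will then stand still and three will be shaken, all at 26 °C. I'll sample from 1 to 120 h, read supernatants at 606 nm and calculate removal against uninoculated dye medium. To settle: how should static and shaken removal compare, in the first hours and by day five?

After 48 h, a cell is crowded, probably near stationary phase, and still respiring. Dye addition briefly mixes in air. Once the flask stands still, the population should consume the roughly 8 mg/l of oxygen that the medium can hold within minutes to tens of minutes. Below a thin surface layer, the cell then has little oxygen, and its electrons become available for azo cleavage. In a shaken flask, oxygen keeps arriving and competing for them.

Could such a dense culture become anoxic despite shaking, erasing the contrast? Its demand would have to exceed oxygen transfer for long periods. That is plausible during rapid growth, but less likely after two days of substrate consumption, given ordinary shaking and ample headspace. Could depletion instead leave static cells without reductant? The dye is only about 50 µM, and its two azo bonds need roughly 0.2 mM NADH equivalents, which residual nutrients and cell reserves should supply.

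During sampling, the cell meets air again, but the cleaved bonds do not re-form. The resulting amines may oxidise to coloured products, though these are unlikely to restore much absorbance at 606 nm when read promptly.

Static incubation is therefore the better choice. In the first hours, both regimes may show similar, modest removal through adsorption, with static flasks pulling ahead over roughly the first day. By day five, static removal should be high, possibly nearly complete, while shaken removal will probably be appreciable but lower.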